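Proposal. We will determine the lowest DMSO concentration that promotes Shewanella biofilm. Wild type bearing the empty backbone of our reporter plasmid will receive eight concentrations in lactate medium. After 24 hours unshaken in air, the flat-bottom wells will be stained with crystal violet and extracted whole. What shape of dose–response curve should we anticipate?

Review. The extraction pools zones with very different oxygen supplies. When only one contributor to a signal responds, the others form a pedestal that makes its change look slight. Microscopists meet this in the ear's sensory cells, where a stubbornly bright patch, probably trapped dye, disguises a real drop in the calcium signal.

Your pedestal is the ring at the liquid surface. I would anticipate a shallow curve on a high baseline, with low-dose responses lost in the scatter. You could set the threshold too high, or find none.

Biofilm that depends on anaerobic respiration can accumulate chiefly on the well floor, and even an empty backbone can increase the ring until a twofold response is undetectable. Please repeat the series, including zero DMSO, in plasmid-free wild type to see whether yours does this. Image every dried well from below and from the side before extraction. Plot bottom and ring as separate curves, and specify now that the threshold will come from the bottom.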